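A bacterium carrying a badly weakened sensor kinase can control a light-producing reporter just as its parent does. The leftover enzyme activity is enough for a full response, and the damage appears when the purified protein is assayed. Any output that needs only part of a system's capacity can conceal losses in this way.

Exercise.

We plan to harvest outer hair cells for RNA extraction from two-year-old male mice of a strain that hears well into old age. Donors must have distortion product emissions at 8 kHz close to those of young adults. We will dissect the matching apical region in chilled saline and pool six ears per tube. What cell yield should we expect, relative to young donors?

Solution. Donors are chosen by a collective output, which may hold steady while its contributors dwindle. The emission corresponds to the reporter, and cell number to kinase activity, so predicting a youthful yield risks leaving the tubes short. The match is only in pattern, since surviving cells may sustain the emission, but cells nearer the base or an imperfect frequency map could also explain it.

Stable emissions do not exclude extensive outer hair cell loss. Such mice can lose apical cells first, and the yield here could be as low as a quarter. Before fixing the pool size, stain spare old and young cochleae of this strain with phalloidin and for myosin VI. Count outer hair cells per 100 micrometres at the harvest site, and multiply the planned number of ears by young density divided by old density.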